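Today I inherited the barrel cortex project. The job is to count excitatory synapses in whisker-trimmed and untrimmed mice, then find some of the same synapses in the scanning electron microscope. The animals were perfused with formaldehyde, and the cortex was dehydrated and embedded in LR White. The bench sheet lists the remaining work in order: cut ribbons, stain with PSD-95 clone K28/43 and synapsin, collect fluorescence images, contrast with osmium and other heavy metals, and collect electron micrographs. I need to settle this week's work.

The key step is to match the clone to what the tissue has been through at the moment of staining, and on that basis I am keeping K28/43. Had these blocks been osmicated before embedding, I would expect widespread nonspecific signal and would be testing siblings such as K28/74. Had they been human autopsy cortex, I would expect hardly any real signal and would reach for K28/77. But on this sheet the osmium comes after the fluorescence images have been saved. The antibody will see ordinary formaldehyde-fixed mouse cortex in LR White, where it performs well.

So I can follow the sheet as written.

1. I will cut serial sections at 70 nm from matching regions in both groups, setting aside a few ribbons that will receive no heavy metals.

2. I will check the working dilution on sections from several mice, with synapsin and an independent PSD-95 antibody alongside.

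3. I will page through the stacks to see that puncta generally last for two sections or more, have synapsin next to them, and keep clear of nuclei and inhibitory contacts. Any lipofuscin gets masked.

4. I will stain and image both groups under the same conditions. For each mouse, density will be the count of PSD-95 puncta with a synapsin partner divided by the volume sampled.

5. Once I am satisfied with the fluorescence data, I will contrast the ribbons and take them to the electron microscope to relocate the chosen synapses.

6. If either group shows a lower density, I will repeat that measurement with a second clone on the reserved ribbons before calling it an effect of trimming.

Nothing here calls for a hunt for new antibodies or a different embedding protocol. I will book the ultramicrotome for tomorrow.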